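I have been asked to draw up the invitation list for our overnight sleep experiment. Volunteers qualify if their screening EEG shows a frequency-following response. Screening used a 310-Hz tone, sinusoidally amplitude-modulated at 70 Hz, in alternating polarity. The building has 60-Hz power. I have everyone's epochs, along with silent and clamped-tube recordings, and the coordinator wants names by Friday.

The list depends on what I count as a response. If I require a peak at 310 Hz, I could turn away healthy people whose phase locking is detectable only at a sideband. This sound also contains 310 ± 70 Hz, meaning 240 and 380 Hz. Since 240 Hz is a mains harmonic, I am fixing my targets now at 310 and 380 Hz.

I'll subtract the polarity averages and transform an unpadded window holding whole cycles of both targets. Then I'll divide each target's power by the mean of 20 nearby bins free of mains and other responses. Anyone exceeding 4.05 at either target qualifies. That is the F(2, 40) cutoff at 0.05/2.

Before sending names, I'll run that rule on matching numbers of silent epochs for false positives, and on the clamped recordings for leakage. I expect few extra invitations, and the repeatability of sideband-only responses is uncertain, so I'll note who qualified that way and look again overnight. Those passing neither target get a noise and trial-count review before I enter "not detected."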